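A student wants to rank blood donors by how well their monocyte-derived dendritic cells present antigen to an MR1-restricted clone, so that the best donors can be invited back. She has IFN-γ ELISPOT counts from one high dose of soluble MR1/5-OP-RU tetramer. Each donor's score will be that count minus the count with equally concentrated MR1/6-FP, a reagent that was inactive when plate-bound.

**Why might these scores misrank the donors?**

With dendritic cells, concentrated MR1/6-FP can activate a clone despite being inactive when immobilized. She could be subtracting a real response.

**What should she do first?**

She should titrate both tetramers with each donor's cells, using reagent-free cocultures as background. She can then rank donors at a shared, unsaturated dose where 5-OP-RU stimulates clearly and 6-FP adds nothing.

**Will her control necessarily rise?**

No. The evidence comes from a single clone, so she must inspect her own control curves, especially their upper ends.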